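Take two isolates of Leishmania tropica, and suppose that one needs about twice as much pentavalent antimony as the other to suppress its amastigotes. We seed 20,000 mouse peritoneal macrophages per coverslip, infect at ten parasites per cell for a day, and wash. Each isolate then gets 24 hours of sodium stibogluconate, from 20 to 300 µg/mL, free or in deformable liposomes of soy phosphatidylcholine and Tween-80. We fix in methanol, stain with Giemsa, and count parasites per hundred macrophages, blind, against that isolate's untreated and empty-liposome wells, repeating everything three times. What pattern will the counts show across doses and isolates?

If these counts misled you despite clean controls, I would look first at the 24-hour exposure. Pentavalent antimony must accumulate and be reduced to the trivalent form, and Giemsa still stains injured amastigotes until they are cleared. Untreated and empty-liposome wells cannot reveal that lag. It will probably make the curves shallower and the apparent IC50 values higher than after three to five days. To erase the difference between isolates, however, it would have to leave even 300 µg/mL nearly inactive. Partial suppression at the upper doses seems more likely, and both isolates face the same time limit.

The other candidate is macrophage death, particularly from loaded liposomes, which the empty ones don't fully control for. Because you count per hundred macrophages, general cell loss would not itself lower the result. Heavily infected cells would have to detach preferentially and in large numbers. Macrophages generally tolerate pentavalent antimony well over one day, so this is unlikely to drive the pattern, and marked loss would show as sparse coverslips.

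I expect counts to fall with dose in both isolates, with the less sensitive one retaining a larger percentage of its own control burden and needing roughly twice the dose for the same reduction. The gap should be clearest at intermediate to high doses and small at 20 µg/mL. Liposomes will probably shift both curves towards lower doses while preserving their order. Suppression may remain incomplete, so report any IC50 as a 24-hour value, and only where the curve crosses 50%.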